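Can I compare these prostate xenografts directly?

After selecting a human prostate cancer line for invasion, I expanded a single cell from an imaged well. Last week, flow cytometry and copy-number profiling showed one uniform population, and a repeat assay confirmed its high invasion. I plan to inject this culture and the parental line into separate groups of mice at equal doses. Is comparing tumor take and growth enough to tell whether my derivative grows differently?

Yes, that comparison answers your question. Attribution becomes difficult when a selected line is an uncloned pool, because leftover parental-like cells can take over in the animal while the culture still tests as invasive. In that case, you would measure each population's share in the inoculum and in every lesion. Your culture descends from one cell and was verified last week, so there is no carried-over parental population to claim the tumors. Tracking composition would add little.

Go ahead with cells close to the verified passage. Match viability, injection site and handling, randomize the mice, and have tumors measured by someone unaware of the groups. Report the proportion of mice that develop tumors, and analyze growth with a model that accounts for repeated measurements on each animal. You can attribute tumors in the derivative group to your clone.

Keep the conclusion specific to that clone, since clones differ in many ways besides invasion. A broader claim about invasive cells from this line would need several independently derived clones.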